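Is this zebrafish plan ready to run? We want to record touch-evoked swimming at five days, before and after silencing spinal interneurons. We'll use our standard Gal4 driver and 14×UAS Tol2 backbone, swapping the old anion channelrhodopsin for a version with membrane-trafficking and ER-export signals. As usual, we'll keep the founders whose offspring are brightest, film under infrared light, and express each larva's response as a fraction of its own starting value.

Best answer. One part has been upgraded to work more efficiently, while the amount supplied is inherited from its predecessor. That can turn a suitable dose into an excessive one, because better delivery means that less is needed, and too much may perturb a system before you intervene.

Your new signals improve delivery, and the strong backbone and brightest founders favour high supply. If swimming is weakened from the outset, you could underestimate what these interneurons normally do. Dividing by each larva's starting value would conceal the impairment.

The reason to check comes from flies. The silencer Aion with these kinds of signals impairs baseline nociception in larvae from a 20×UAS vector, yet silences adequately from 5×UAS. The cause is unknown and the evidence covers one circuit, so neither the defect nor those repeat numbers can be assumed to transfer to fish.

Before running it, make a weaker construct too, and keep dim founders as well as bright ones. Rear their offspring away from activating light, and compare raw swimming responses with driver-only and opsin-negative siblings. A suitable line should match them. If it doesn't, exclude light leaks and go lower. Start with the weakest line, and move up only if its baseline is normal and its silencing inadequate.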